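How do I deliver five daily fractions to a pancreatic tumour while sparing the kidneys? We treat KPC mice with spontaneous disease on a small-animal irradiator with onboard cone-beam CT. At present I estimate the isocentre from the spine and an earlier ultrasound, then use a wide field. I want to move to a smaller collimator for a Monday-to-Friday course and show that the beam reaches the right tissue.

A smaller field requires seeing the tumour on the treatment couch. The spine cannot give you its daily position, and extra projections will not separate it from surrounding organs.

Use Fenestra LC a day ahead. It is easily overlooked because it is sold for liver imaging and these tumours are dense and badly perfused. Nevertheless, it builds up in them slowly, even though an early scan shows mainly vessels.

1. Confirm enhancement in a few mice with ultrasound-proven tumours. The supporting evidence is modest and confined to this model, with no established detection rate.
2. Inject intravenously on Sunday, about 24 hours before planning, starting with the supplier's dose.
3. On Monday, acquire 1440 projections at around 60 kV and 0.8 mA. Allow roughly 6 cGy for each scan.
4. Identify liver and spleen, which should be bright, and kidney, which takes up little. Then find a separate, unevenly enhanced mass. Parts can equal liver, so let shape and position decide what it is.
5. Contour all of it, including the faint regions that thresholding would lose. Cross-check with ultrasound, since uptake does not prove malignancy in a diseased pancreas.
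6. Centre the field on that contour, allow for breathing and setup error, and choose angles that avoid the kidneys.
7. Rescan before each fraction and reinject only if contrast is inadequate. One dose can cover six days, although the border eventually dominates.
8. In separate verification mice, deliver 4 Gy and collect tumour, kidney and duodenum an hour later for γH2A.X staining. Tumour should stain and spared kidney should not. Nearby duodenum is often hit.
9. Confirm uptake by scanning an excised tumour with liver, spleen and kidney.

For a cheaper, same-day option, give 250 µl of iohexol intraperitoneally and scan about eight minutes later. It outlines the organs, needs prior ultrasound to identify the mass, and fades in 30 to 60 minutes, so repeat it daily. Oral iohexol adds nothing.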